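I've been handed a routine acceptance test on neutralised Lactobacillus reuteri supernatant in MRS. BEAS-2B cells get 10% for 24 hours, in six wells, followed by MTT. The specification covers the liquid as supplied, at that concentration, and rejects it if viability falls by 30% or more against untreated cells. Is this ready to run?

That's a heavy exposure, and heavy exposures can cause general damage that gets mistaken for something specific. Removing an inhibitory receptor subunit from adult mouse hypothalamic neurons can eventually kill them, probably by overexcitation, so that a lesion passes for altered signalling. Here, MRS alone can halve the BEAS-2B signal near 3%, though H69 cells take ten times more. To isolate a bacterial effect, I'd have to go well below 1%.

But that mistake requires blaming an ingredient, and this specification judges the whole liquid. Injury from broth is a valid reason to fail it. I expect rejection, and it would be correct. I'll run the test unchanged and report on the preparation as supplied.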